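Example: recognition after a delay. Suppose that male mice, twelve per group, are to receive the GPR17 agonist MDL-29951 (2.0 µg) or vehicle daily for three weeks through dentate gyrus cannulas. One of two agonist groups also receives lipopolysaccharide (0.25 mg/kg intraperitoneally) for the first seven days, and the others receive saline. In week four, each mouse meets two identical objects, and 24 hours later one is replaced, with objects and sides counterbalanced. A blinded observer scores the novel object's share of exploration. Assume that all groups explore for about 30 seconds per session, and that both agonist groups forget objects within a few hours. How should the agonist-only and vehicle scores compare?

I start with what the score measures, which is how a mouse divides its time between two objects. A mouse that remembers the old one usually favours the new one, while a mouse with no memory should give each about half. Since the agonist-only mice forget within a few hours, I expect them to have no basis for a preference at 24 hours.

Could poor movement, vision or motivation produce the same score? They could if the mice barely inspected the objects, either learning little or giving too few seconds for a meaningful ratio. But every group explores for about 30 seconds in each session, so the mice are finding and investigating the objects equally. A sensory defect would have to abolish discrimination by both sight and whiskers while sparing exploration, which seems unlikely after local dentate gyrus infusion. Lipopolysaccharide sickness cannot affect this comparison, because neither group receives it. Counterbalancing takes care of object and side preferences.

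I also wonder whether the vehicle mice would remember, because if they too had forgotten, both groups would sit at chance and hide the deficit. That would require weak learning or substantial damage from the cannulas and infusions. However, 30 seconds of exploration is ordinarily enough to support recognition a day later, and cannulated mice generally manage this task. I therefore think a floor effect is unlikely, and the vehicle group's score against 50% will show it directly.

I expect the agonist-only group to score lower than vehicle, at about 50% novel-object exploration against roughly 60 to 70%. That corresponds to a discrimination index near zero against roughly 0.2 to 0.4. With total exploration matched, the difference can reasonably be read as impaired 24-hour recognition memory.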